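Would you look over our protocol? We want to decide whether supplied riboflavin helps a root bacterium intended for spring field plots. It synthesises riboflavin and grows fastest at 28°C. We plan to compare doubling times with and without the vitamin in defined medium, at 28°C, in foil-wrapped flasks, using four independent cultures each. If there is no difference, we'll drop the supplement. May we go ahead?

Many would worry about light destroying the riboflavin, but your foil takes care of that. I'm more concerned that a decision about a harsh setting will rest on a sheltered one. Things that matter under strain often look unnecessary without it. Colon cell sheets, for example, thrive on a standard membrane in air, and the value of a collagen support becomes apparent when they face oxygen loss and bacteria.

Your 28°C flasks provide the shelter, and cold spring soil may provide the strain. If the cells make enough riboflavin at their optimum but not in the cold, you would discard a useful supplement.

The benefit of a vitamin that a bacterium can make may depend on temperature. With Staphylococcus aureus, supplied biotin can be of no measurable use at 37°C and still speed growth markedly at 30°C. The evidence from different labs is mixed, and your organism and vitamin may behave differently, so find out before deciding. Keep 28°C, and add the same comparison at about 20°C, at your expected soil temperature and a few degrees above the optimum. Wash and heavily dilute the inoculum, run long enough for the slowest cultures, and judge the supplement chiefly at the temperatures that the plots will reach.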